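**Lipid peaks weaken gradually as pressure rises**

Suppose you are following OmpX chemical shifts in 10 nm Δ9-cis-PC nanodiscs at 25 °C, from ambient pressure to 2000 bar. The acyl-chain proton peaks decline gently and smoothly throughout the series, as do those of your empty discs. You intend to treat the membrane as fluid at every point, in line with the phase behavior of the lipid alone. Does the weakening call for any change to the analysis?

**Diagnosis.** No change is needed. These discs remain fluid over your whole series.

Taking the phase from protein-free lipid causes trouble when there is a gel transition that the protein displaces. That happens in 10 nm discs of saturated DMPC at 25–35 °C, where OmpX moves the midpoint up by around 600 bar. With that lipid, empty discs can be mostly gel while loaded ones are mostly fluid, and the boundary has to be read from the loaded sample's own lipid signals.

Your lipid is the unsaturated analog, Δ9-cis-PC. It shows no transition between 15 and 35 °C at pressures up to 2500 bar, whether or not OmpX is present. A run at 25 °C that stops at 2000 bar lies inside that window. The shape of your curve fits this reading, since gelation produces a sigmoidal fall with an inflection, and a gentle decline does not by itself indicate a phase change.

**Action.** Keep all the pressure points, and analyze the chemical shifts as a single series in fluid lipid, as you intended.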